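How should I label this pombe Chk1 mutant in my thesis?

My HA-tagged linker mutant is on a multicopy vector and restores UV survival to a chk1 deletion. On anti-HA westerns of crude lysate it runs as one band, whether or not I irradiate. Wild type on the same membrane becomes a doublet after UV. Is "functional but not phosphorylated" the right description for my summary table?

Most people would trust the wild-type doublet and use that label, but it only proves that wild-type levels are detectable. Weaker phosphorylation can go unseen and still accompany normal survival.

Pull down HA from 10 mg of lysate protein, before and after UV, then probe separate blots for phospho-S345 and HA. Even a faint induced phospho-band counts if it repeats. If none appears, write "no detectable S345 phosphorylation," provided that wild type responds, mutant recovery is similar, and S345A and vector give no phospho-signal. Until then, put "unresolved." Survival cannot settle it.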